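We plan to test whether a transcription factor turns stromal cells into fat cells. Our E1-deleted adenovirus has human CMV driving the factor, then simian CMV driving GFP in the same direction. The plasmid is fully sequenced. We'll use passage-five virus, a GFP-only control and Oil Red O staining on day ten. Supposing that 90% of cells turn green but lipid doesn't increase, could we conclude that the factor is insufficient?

Best answer: Consider where your evidence of delivery comes from. The marker lies outside a pair of related sequences, while the gene under test lies inside it.

Whenever DNA with two such sequences in tandem is multiplied, recombination can remove the inside and spare the outside. The pair needn't match throughout, as short conserved runs probably do the job, and a product that replicates a little better will gain ground with every passage.

Your factor could thus be missing from most particles while GFP shines from a hybrid promoter. Green cells without lipid would look the same whether the factor was ineffective or hardly delivered, so you could discard a real regulator. The plasmid sequence can't decide, because it describes the DNA before virus growth.

Human and simian CMV are not different enough to be safe. At about 61% identity they can still recombine in an adenovirus, with near-total loss of the intervening gene by the third passage. Data are scant and losses may depend on the transgene, so examine your own stock.

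Cut DNA from purified passage-five virus and parental plasmid with enzymes that release the factor's gene. Look for extra bands, and compare that fragment with the backbone bands. If it is substantially depleted, move GFP to an unrelated promoter such as EF1α, use different polyadenylation signals, and repeat the digest on the new virus before interpreting any negative result.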